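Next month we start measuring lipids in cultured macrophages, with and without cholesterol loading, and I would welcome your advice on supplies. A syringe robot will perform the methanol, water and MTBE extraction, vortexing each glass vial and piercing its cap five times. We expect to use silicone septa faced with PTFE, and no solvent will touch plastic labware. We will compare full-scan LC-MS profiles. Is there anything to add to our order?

Even without plastic labware, those septa will add intense polysiloxane peaks to your extracts. Order PTFE discs without any backing, and expect the peaks to fall more than 100-fold. Add a conical side-port needle, as blunt ones sometimes core the discs. The holes stay open, so check evaporation by weighing a punctured vial of solvent over your longest hold.

Before using cells, give blanks under each closure all five punctures and the full vortexing. If the discs sharply reduce the series with 74.019 Da spacing, change caps and needle together.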